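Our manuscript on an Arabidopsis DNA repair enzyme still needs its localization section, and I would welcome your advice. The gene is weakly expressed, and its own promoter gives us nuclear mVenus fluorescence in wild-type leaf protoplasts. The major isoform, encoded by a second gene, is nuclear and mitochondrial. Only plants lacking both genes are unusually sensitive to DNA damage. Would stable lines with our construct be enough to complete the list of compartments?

Stable lines may be too dim to exclude anything, and in wild type they would still contain the major isoform. An abundant, redundant paralog can leave a minor protein undetectable in one compartment, so mitochondria remain an open question.

1. Make your central experiment a parallel transfection of the current construct into wild type and a verified single knockout of the major isoform.
2. Test abundance separately by expressing your fusion from UBIQUITIN10 in wild type.
3. Use tagged major isoform to confirm that you can detect mitochondrial labeling, and dye-only cells of each genotype to define background.
4. Image the next day at matched settings, letting nuclei saturate if necessary. Score mitochondrial dye overlap in single planes, and record the positive fraction for each preparation.

If the knockout and strong promoter both reveal mitochondria, report that location with those conditions. Overexpression alone is less convincing because it can misdirect proteins. Check whether your transcript rises in the knockout, and try a second allele, since this effect is documented for just one gene pair.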